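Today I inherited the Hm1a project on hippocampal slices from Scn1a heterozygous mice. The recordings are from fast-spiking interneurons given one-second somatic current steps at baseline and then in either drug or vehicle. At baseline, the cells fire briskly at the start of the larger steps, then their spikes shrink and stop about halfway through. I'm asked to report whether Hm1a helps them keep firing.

I should use the long steps and count spikes as planned. For each cell I'll plot spike count against injected current, note when the last spike occurs, and compare baseline with treatment at identical amplitudes. Then I'll compare those changes with the vehicle group, after checking that starting voltage and access resistance stayed stable.

Step counts can mislead when a cell already sustains its firing and the question is whether an activator affects it at all. Its rate may not move even though near-threshold synaptic input has become more effective, probably through dendritic amplification. In that case I would tune a synaptic stimulus to fire the cell on half the trials and keep it constant during the drug.

My cells stop firing halfway through the step. That failure is the very thing I'm asked about, and the protocol already exposes it, leaving plenty of room to see a recovery. Single shocks would not tell me whether a train can last. If firing extends later into the step with Hm1a than with vehicle, I'll report improved sustained firing.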